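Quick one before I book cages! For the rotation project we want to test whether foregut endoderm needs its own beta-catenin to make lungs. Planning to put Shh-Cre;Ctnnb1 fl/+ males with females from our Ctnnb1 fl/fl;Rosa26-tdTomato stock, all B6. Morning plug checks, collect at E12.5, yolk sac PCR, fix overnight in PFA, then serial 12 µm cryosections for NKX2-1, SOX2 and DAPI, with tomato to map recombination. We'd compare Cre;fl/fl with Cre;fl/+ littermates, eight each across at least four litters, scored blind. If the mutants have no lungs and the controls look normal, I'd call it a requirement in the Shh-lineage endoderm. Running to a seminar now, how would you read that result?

Starting with the cross, I expect a quarter of embryos to be Cre;fl/fl and a quarter Cre;fl/+, since Shh and Ctnnb1 lie on different chromosomes. Eight of each should take roughly four to six litters. Cre comes through the father, avoiding maternal carryover, and unexpected germline activity would probably show up as widespread tomato.

The usual Shh-Cre allele disrupts one copy of Shh, which matters in principle because Shh shapes the foregut. However, your controls carry the same allele, so normal lungs in them would argue against that explanation. Timing also looks suitable, because this driver acts in ventral foregut endoderm before lung budding. Tomato does not prove that both Ctnnb1 copies are deleted, but late or incomplete deletion would tend to spare lung tissue, making it a poor explanation for absent lungs.

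Could the loss come from somewhere else? Shh-Cre also acts in the notochord, floor plate and posterior limb, but spares the mesenchyme around the lung field, which your reporter will let you see. A distant effect is much less plausible than one in the recombined cells that form the buds. By E12.5, control lungs have branched, so a modest delay would not mimic absence, and serial sections with NKX2-1 and SOX2 should reveal rudiments and the identity of the remaining tube.

I also wonder about beta-catenin's two jobs, in adhesion and Wnt signalling. This deletion cannot separate them, and E12.5 alone cannot distinguish failed specification from early loss of progenitors. Your claim needs neither distinction, since each possibility still means the endoderm requires its own beta-catenin.

I would book the cages and go ahead as planned. If mutants lack lungs and controls look normal, I would be confident reading that as a requirement for beta-catenin in Shh-lineage endoderm, with little risk of being misled.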